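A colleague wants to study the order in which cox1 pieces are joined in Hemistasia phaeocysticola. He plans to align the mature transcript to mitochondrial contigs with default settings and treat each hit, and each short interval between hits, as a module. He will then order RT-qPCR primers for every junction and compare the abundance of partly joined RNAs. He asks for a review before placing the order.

The junction list needs checking first. Default alignment penalises the clustered A-to-I and C-to-U edits often found near diplonemid junctions. Some apparent mini-modules in this transcript fit a neighbour's genomic flank and are likely to be its edited end. An assay across a false junction of that kind would respond to editing, and he would read it as splicing.

For each interval, he should extend both bordering alignments into genomic sequence, following the transcript's orientation. The scoring should accept A-to-G and C-to-T changes from DNA to cDNA, known DNA variants, and up to about 50 Ts added after the upstream module. Many shuffled flanks should be scored identically, and only a clearly superior real flank justifies merging.

Intervals of just a few nucleotides cannot be placed by alignment alone. Unspliced precursors carrying the edited interval between module body and untrimmed flank would support extension. Unresolved intervals should stay unassigned while he searches all contigs and raw DNA reads with the same tolerance.

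He should revise the map this way and order primers for the supported junctions.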